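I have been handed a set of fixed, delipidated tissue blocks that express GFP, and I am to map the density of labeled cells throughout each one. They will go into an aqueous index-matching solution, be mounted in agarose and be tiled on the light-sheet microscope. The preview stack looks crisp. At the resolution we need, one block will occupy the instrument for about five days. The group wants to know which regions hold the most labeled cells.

My last tile will be five days older than my first. GFP bleaches under light and also fades at room temperature, so late regions could look sparsely labeled. Turning down the laser only addresses the bleaching.

I will therefore add 1% (w/w) EDTP, sold as Quadrol and distinct from EDTA, which brightens GFP and slows its fading. By weight, I need 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. After measuring the refractive index, I will incubate the blocks in darkness at 25 °C until transparent, changing the solution daily. I will embed in 2% agarose in that solution and set it at 4 °C. My bath needs 1% EDTP too, or it will wash out.

Multiday evidence is mostly qualitative, so I should first run neighboring slices through my schedule with and without it. Since EDTP is alkaline, I will include a pH-matched control. Protection is partial, so I will keep exposure low and revisit tile one at the end.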